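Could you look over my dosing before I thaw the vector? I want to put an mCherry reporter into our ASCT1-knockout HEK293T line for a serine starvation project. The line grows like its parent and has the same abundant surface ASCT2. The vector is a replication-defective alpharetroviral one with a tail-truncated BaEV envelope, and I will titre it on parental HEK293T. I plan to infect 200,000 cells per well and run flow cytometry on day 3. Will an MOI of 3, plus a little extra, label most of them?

Yes, go ahead with that dose. The transporter you have removed is the one that contributes little to a BaEV titre in these cells.

A parental titre becomes misleading when the target lacks ASCT2 and the vector has to use human ASCT1. In HEK293T cells overexpressing GFP-tagged receptors, that route is hundreds of times less efficient. Your line keeps plenty of ASCT2 and otherwise resembles the titration cells, so the titre measures the same route your experiment will use.

1. Calculate the titre from a parental dilution that is well below saturation.
2. Multiply 200,000 cells by 3 to get 600,000 transducing units per well. Divide by the titre in units per millilitre to get the volume.
3. Add your usual small allowance for counting and pipetting error.
4. Read mCherry on day 3, setting the gate with a mock well.

Expect most of the cells to be positive. You have no need for a different envelope or a separate receptor pilot, so dose from the parental titre as planned.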